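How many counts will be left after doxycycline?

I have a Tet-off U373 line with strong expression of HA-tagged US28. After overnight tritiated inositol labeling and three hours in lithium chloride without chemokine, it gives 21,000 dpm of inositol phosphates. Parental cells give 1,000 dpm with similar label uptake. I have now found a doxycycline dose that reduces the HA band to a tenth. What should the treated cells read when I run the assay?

The usual calculation takes a tenth of the specific counts and adds background, giving 3,000 dpm, but it can underestimate the remaining receptor activity about fivefold. US28 can behave as though it has a large receptor reserve even without ligand. **Plan on keeping about half the specific signal, which means a reading near 11,000 dpm.**

A little receptor probably comes close to saturating G protein, phospholipase C or labeled substrate. That explanation is unproven and the estimate rests on limited evidence, so calibrate your line:

1. Treat cells with zero and 1–1000 pg/ml doxycycline. Add doses where protein drops steeply, possibly between 10 and 100 pg/ml.
2. Measure protein and signaling in sister wells. Use several exposures and serially diluted lysate to find the detection limit and the remaining protein fraction, R. Remember that this measures total rather than surface receptor.
3. Divide each well's inositol phosphate counts by its total incorporated label.
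4. Take background from parental cells. Fully repressed cells may leak enough US28 to signal.
5. Calculate S = (treated − background)/(untreated − background), and plot S against R.
6. Interpolate from the plot, or fit S = R(1 + K)/(R + K), where K is the relative expression giving half the plateau signal. A starting K of 0.1 gives S = 0.55 at your dose. Fit your own K and inspect the low end carefully.
7. Confirm that a null or coupling-defective control removes the residual signal. Run a lithium chloride time course to see whether substrate depletion is compressing the highest readings.

Even a dose that erases the band may leave substantial activity. A modest fall in counts therefore does not show that US28 is unimportant. If you need zero activity, use cells that lack the gene.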